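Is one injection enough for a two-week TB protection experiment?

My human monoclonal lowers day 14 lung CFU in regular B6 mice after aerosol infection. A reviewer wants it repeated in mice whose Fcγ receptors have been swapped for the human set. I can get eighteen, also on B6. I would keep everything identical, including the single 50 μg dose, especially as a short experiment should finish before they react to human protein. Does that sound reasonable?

I would use two injections and run for three weeks. Give your 50 μg intraperitoneally the day before the aerosol, repeat it ten days after infection, and plate lungs around day 21. Treat the isotype group identically.

The catch is that being on B6 does not guarantee B6 infection kinetics. These animals can have lower lung CFU at day 14 without receiving anything, although they reach similar burdens by about day 28. You could spend all eighteen mice and miss real protection because the controls had so little to reduce.

Reaction to human protein is a poor reason to hurry. Expect anti-human titers to take four or five weeks just to double. Bleed before dosing and at harvest if the reviewer wants reassurance.

Nine per arm gives about 80% power if your SD is no more than three quarters of the log10 reduction you seek, from n ≈ 16 × (SD/difference)². Get that SD from humanized animals.

The schedule rests on limited work with Erdman, so report your control counts alongside the detection limit to show that protection was measurable in your hands.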